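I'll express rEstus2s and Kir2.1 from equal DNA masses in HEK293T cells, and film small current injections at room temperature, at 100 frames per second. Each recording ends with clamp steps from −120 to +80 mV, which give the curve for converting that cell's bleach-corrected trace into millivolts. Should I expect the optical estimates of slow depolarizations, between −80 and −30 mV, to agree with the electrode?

Whenever a sensor has an overexpressed companion, I ask whether its calibration still describes it. Kir2.1 reduces the response of ASAP-type indicators, even without conducting, and shifts their midpoints positive, probably through direct contact. Since the effect depends on channel expression, a curve borrowed from cells with a different amount gives wrong voltages.

Your curve comes from the very cell that you filmed, during the same recording. Channel expression is therefore matched, and whatever Kir2.1 does to the sensor is already included in the conversion.

Expect agreement within the imaging noise. The full fluorescence swing may be 15–30% smaller than with rEstus2s alone, but the converted voltages won't inherit that loss. Fit each cell's steps and convert its trace just as you propose.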